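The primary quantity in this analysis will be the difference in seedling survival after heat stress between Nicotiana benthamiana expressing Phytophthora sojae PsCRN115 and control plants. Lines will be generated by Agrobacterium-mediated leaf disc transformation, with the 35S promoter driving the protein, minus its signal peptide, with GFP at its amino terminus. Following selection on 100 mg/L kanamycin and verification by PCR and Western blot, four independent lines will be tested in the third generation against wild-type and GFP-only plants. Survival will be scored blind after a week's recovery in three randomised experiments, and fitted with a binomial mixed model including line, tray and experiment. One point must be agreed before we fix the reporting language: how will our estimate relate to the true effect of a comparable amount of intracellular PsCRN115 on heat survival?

It helps to follow a seedling through the experiment. From germination onward, the 35S promoter supplies the fusion, and without a signal peptide it stays inside the cell, where the delivered effector would normally act. In the first minutes of heating, membranes become more fluid, proteins begin to unfold and ordinary translation slows, but PsCRN115 is already present. It therefore has the chance to act as damage accumulates and cells commit to recovery or death. It need not persist until scoring, because survival a week later records those earlier events.

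The fusion itself deserves a thought, since GFP could obstruct folding or a binding partner, and a GFP-only control would not reveal that. To hide a real effect, though, the tag would have to remove much of the activity. Crinkler effectors are modular, with an amino-terminal region associated with delivery and a carboxy-terminal region that acts in the host. Your tag sits at the end away from that activity, and GFP stays folded at temperatures a seedling can survive. Serious interference is unlikely if your blot shows mainly full-length fusion.

I also considered whether tissue culture and kanamycin could select unusually hardy plants. The tested seedlings are generations removed from regeneration, and the GFP-only plants share that history. A heritable culture or insertion effect could distort one line, but it would have to push several independent lines in the same direction to mimic a consistent effect of the protein.

I would expect your estimate to approximate the true effect, with no substantial bias in either direction. Make GFP-only plants the primary comparator, and report the survival difference and its confidence interval as the effect of intracellular GFP-PsCRN115 at these expression levels under this heat regime. There is no reason to call it an upper or lower bound.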